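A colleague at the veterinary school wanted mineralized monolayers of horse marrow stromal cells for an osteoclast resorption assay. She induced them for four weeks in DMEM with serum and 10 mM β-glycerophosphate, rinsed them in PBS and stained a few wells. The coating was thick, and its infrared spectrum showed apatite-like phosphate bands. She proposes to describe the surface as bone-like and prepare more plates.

Neither observation establishes bone-like mineral. Excess phosphate can produce heavy nonspecific deposits that pass both tests. Her dose was also unknown, because β-glycerophosphate breakdown varies with the cells' enzyme activity, their maturity and the feeding cycle.

She should substitute sodium phosphate, starting at 3 mM from a filtered 0.3 M stock at pH 7.4. That amount comes from limited human-cell work, with conflicting experience between labs, so she must titrate around it for horse cells and assay used medium for stability. Total calcium times total phosphate offers a guide: precipitation becomes possible beyond about 5.5 mM², roughly 8 can still yield good mineral, and 20 is risky.

For each dose, she should wash and fix using Tris-buffered saline, scrape into 1 M HCl, extract for two days at 37 °C and centrifuge. O-cresolphthalein complexone gives calcium, and malachite green gives phosphate. She should choose a dose giving ample deposit with molar Ca/P near 1.63, then confirm the phase by X-ray diffraction. Any marker measurements need unsupplemented induced controls, since phosphate alters expression.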